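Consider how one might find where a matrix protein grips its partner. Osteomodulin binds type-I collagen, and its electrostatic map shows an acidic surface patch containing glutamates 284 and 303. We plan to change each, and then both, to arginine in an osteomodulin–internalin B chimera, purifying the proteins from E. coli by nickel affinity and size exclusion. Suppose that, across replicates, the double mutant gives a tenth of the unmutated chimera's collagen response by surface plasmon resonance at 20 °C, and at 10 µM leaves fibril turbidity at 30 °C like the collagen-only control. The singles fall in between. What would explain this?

Let's suppose we name this patch as the binding site and turn out to be wrong. Which step would have fooled us? The obvious candidate is the mutagenesis: a damaged protein would fail both assays, and size exclusion can miss subtle unfolding.

How much damage would we need? To explain a tenfold drop by unfolding, roughly nine-tenths of the double mutant would have to be inactive at 20 °C while still purifying as a soluble, well-behaved protein. But we are changing exposed side chains on a repeat scaffold, where arginine is usually tolerated and relieving acidic crowding can even help stability. Losing a few degrees of melting temperature would hardly matter at 20 or 30 °C. Provided the mutants elute like the parent, this is unlikely, and a circular dichroism spectrum and melt would confirm it cheaply.

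We should also consider that two reversals shift the net charge by four units and introduce repulsion. That can exaggerate each glutamate's normal contribution, so we shouldn't convert the tenfold drop into individual contact energies. It still fits a patch that faces collagen.

Our best explanation is that E284 and E303 lie in or right beside the collagen-binding surface, attracting basic residues on collagen. Each reversal weakens binding, and both together weaken it further, giving the intermediate singles. At 10 µM, too little double mutant is bound to influence fibril assembly, so turbidity follows the collagen-only control.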